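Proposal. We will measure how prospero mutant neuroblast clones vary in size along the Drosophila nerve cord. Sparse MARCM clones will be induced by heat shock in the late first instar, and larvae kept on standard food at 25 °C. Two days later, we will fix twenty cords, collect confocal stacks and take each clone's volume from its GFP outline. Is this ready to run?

Review. The measurement depends on a label that cells have to maintain, so I considered whether their condition could change enough to erase it. Cells that lose an identifying signal drop out of their category, as when neutrophils release an enzyme during isolation and a blood analyser that relies on it calls them monocytes.

For prospero clones, the danger comes with prolonged arrest. A week after mid-third-instar induction, in larvae prevented from pupariating, many mutant neuroblasts look quiescent and lack GFP, although they still stain for the neuroblast protein Miranda. Their clones falsely appear to regress.

These clones, however, will be two days old, induced early and growing actively in fed larvae. GFP is an appropriate outline for such young clones. Collect the stacks and measure the volumes as proposed.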